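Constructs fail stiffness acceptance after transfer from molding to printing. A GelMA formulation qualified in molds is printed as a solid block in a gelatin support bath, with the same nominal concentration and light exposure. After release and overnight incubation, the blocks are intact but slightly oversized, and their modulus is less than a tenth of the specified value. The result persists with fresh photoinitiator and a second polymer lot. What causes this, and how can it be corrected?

The likeliest cause is bath material mixing into the ink during printing. Trapped gelatin particles probably melt into pores, even at 100% infill. The gel swells more and can be over ten times softer than a casting, far beyond what modest dilution predicts. The ratio may differ between inks and baths, so measure yours.

1. Reduce mixing with a well-compacted bath, slower travel, a finer needle and flow matched to line spacing.
2. Correct any undercuring from bath scattering or weak strand bonding by curing promptly, then again after release.
3. Match the ink temperature before curing, since GelMA cured warm is softer than GelMA cooled first.

To distinguish these, compare a normal casting, a sealed mold cured under the bath, and a casting mixed with slurry. A soft sealed sample implicates light or temperature, while a soft mixture supports bath incorporation. Tuning may not close a gap this large. If it falls short, raise the GelMA concentration and requalify modulus and swelling on about three independent print batches, or keep molding solid blocks.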